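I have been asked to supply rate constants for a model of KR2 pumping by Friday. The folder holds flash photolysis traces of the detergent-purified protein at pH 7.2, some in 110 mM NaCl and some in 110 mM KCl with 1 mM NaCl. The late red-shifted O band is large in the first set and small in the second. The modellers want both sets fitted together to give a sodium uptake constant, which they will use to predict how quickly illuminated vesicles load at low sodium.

The low end of that prediction rests entirely on the small band, so I need to know what produces it. A joint fit would credit it to 1 mM sodium. But KR2 pumps potassium weakly, and near neutral pH so little sodium gives hardly any O by itself. I could end up predicting loading that is too fast. Agreement with published rate constants would not establish the ion.

My first request is therefore a sample with 1 mM sodium plus N-methyl-D-glucamine (NMG), a bulky cation that is not transported. I want it measured beside the other two, all at equal pH and ionic strength. The NMG trace becomes my low-sodium input. Any excess in KCl goes to a separate potassium pathway, which I will check by titrating potassium at fixed sodium.

The model predicts flux, and O height can change without flux changing. I cannot assign missing O to a proton pathway either. That leaves four electrical jobs.

1. I will get whole-cell voltage-clamp currents with each solution in the pipette, since an outward pump draws from inside. Trafficking signals at both termini should help if currents are tiny.
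2. I will fit two exponentials after light-off and combine their amplitudes and time constants as τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂). Below saturation, added substrate should increase stationary current and shorten τ.
3. I will vary internal pH from 6 to 9 at low sodium, alongside a known proton pump. A flat response would give me no grounds for a proton term, though very high affinity would remain possible.
4. I will compare spectra with flash-induced currents at the same sodium and pH, weighting each component by its charge, Aτ.

The evidence for potassium is narrow and laboratories disagree. Anyone reusing my constants should repeat the NMG comparison on their own preparation.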